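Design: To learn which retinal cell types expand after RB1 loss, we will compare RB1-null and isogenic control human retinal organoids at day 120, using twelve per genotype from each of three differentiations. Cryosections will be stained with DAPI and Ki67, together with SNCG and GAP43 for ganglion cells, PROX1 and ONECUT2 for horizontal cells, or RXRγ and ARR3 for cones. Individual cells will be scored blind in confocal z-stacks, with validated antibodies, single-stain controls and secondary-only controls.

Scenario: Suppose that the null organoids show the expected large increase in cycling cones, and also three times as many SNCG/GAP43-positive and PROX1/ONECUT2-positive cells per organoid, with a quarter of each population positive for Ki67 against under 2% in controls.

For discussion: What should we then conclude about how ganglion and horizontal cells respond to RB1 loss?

Our ganglion and horizontal cell counts depend on markers whose specificity comes from normal retina, yet the null organoids would be full of abnormal, dividing cones. Cones that lose RB1 may become less differentiated and express genes they usually keep off. ONECUT factors belong to the developmental history shared by cones and horizontal cells, PROX1 can appear in progenitors, and GAP43 and SNCG can accompany neuronal growth or transformation. Some of our apparent ganglion and horizontal cells could therefore be cones.

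Several simpler errors are already covered. Scoring individual cells in confocal stacks should keep us from assigning a cone's Ki67 nucleus to its neighbour. The staining controls address channel leakage and background, while blinding and three differentiations make observer bias or one odd batch unlikely. But a validated antibody only tells us that the protein is present. Requiring two markers does not settle identity either, because one change in cell state could switch on both.

The numbers cannot separate the explanations. Ganglion cells are usually dwindling by day 120 and horizontal cells are a small population, so a modest fraction of the expanded cones could triple both counts. Those cells would bring their Ki67 with them, producing the rise from under 2% to a quarter. Real ganglion and horizontal cells entering the cycle could look the same, and with cone markers in a separate panel, we would never see the overlap.

We should conclude that RB1 loss increases the number and cycling fraction of cells carrying these markers, while leaving the response of true ganglion and horizontal cells unresolved. We can be sure of that ambiguity, though not of how much cones contribute. Before naming the cells, we should stain spare sections for each marker pair together with Ki67 and the photoreceptor marker CRX, since RXRγ also occurs in ganglion cells and ARR3 may be weak in immature cones. CRX in the cycling cells would favour photoreceptors expressing misleading markers, whereas its absence would strengthen the case that the other cell types respond too.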